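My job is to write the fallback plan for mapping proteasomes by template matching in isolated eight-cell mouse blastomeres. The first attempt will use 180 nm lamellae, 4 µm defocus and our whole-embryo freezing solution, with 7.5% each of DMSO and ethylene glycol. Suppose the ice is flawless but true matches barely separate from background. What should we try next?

I could list thinner lamellae, more defocus and a better template, and skip freezing because it passed. But it would have passed a test with no upper limit, using a quantity chosen for a tougher problem. Anything added to suppress one failure can be overdone without that failure ever returning, so it is easily struck off the list of suspects too soon.

Flawless ice would tell me only that we had at least enough cryoprotectant. A lone blastomere probably cools more readily than an embryo, and whatever it doesn't need still makes protein harder to distinguish from solvent. That hampers alignment in averaging, and I suspect it would hamper matching too. We might undercount proteasomes or abandon them as undetectable.

The first fallback will therefore be to reduce the dose, and I'll suggest preparing those grids from the outset. For 6/8-cell blastomeres, 2.33% of each agent gives reliable vitrification, at about a third of our present strength, while 1.75% falls short. We'll equilibrate for 3 minutes at 1.75% and 3 at 2.33%, then plunge well-separated cells, with neighbouring concentrations alongside to locate our freezer's limit. At equal thickness and defocus, the scores should separate better if excess solute was the obstacle. Further tuning will start from the lowest dose that vitrifies reliably.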